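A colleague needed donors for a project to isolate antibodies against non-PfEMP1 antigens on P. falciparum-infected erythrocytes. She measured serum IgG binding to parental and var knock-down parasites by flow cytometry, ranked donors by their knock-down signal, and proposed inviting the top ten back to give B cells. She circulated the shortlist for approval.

Hold the invitations. Roughly half of knock-down binding may target residual PfEMP1, so this ranking could favour the very donors she hopes to avoid. She should retest against a matched SBP1 knockout, or against knock-down cells given 10 µg/mL trypsin for 15 minutes at 37 °C, followed by inhibitor and washing. That dose removes sensitive PfEMP1 and reportedly preserves RIFINs, whereas 1 mg/mL cleaves both. Donors should then be ranked by the background-corrected signal that remains. Because validation is sparse, she should confirm RIFIN and STEVOR survival by Western blot.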